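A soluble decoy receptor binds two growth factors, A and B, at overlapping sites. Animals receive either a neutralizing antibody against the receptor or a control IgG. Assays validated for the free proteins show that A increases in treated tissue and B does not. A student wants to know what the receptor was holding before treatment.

**1. The usual conclusion is that little B was bound. What is wrong with it?**

It presumes that B was released. Ignoring turnover, the increase is about the bound pool multiplied by the fraction displaced, so even a large pool is invisible if it stays bound. Neither overlapping sites nor the word "neutralizing" ensures that B leaves when A does.

**2. Which experiment should come before any conclusion?**

Load immobilized receptor with each factor separately, and only then add antibody or isotype IgG at tissue-like concentrations. The reverse order would test prevention of binding. Incubate for about six hours with ligand held constant, wash, and detect what remains. With background subtracted, the fraction displaced is 1 − (antibody signal / isotype signal).

**3. How does the outcome change the interpretation?**

If B is displaced, its pool may be small, or released B may be cleared rapidly. If B is retained, the tissue measurement leaves the question open. The student should then use a proven displacer, assay the complexes, or deplete the receptor.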